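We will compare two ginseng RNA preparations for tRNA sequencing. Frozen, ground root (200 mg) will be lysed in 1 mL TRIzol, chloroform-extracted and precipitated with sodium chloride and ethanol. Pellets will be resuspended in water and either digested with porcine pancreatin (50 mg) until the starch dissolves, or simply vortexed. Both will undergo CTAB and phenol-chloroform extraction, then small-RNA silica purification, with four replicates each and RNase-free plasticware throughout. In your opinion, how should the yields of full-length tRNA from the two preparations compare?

Let's put the amounts side by side. From 200 mg of root we might roughly expect tens of micrograms of RNA, including a few micrograms of tRNA, or about 100 pmol. We may also carry over milligrams of starch, which forms a gel that traps RNA and hampers column purification. Removing it could plausibly improve recovery severalfold.

Now we look at what we are adding. Pancreatin is a crude pancreatic extract, containing ribonuclease along with amylase, proteases and lipase. Even if RNase made up only 0.01% of our 50 mg, as a rough illustration, we would have 5 µg, or about 350 pmol. That is more enzyme molecules than tRNA molecules, and a hundredfold less would still be plenty.

Does anything protect the RNA? We have left the TRIzol behind and resuspended in water, so there is no effective denaturant. Pancreatic RNase needs no metal cofactor and is robust enough that we cannot count on the accompanying proteases to remove it. Folding and modifications slow the attack on tRNA, but its anticodon loop and 3′ end remain exposed, and one cut ends its status as full length. We would expect cleavage within seconds to minutes, while dissolving the starch probably takes minutes or longer. The later CTAB and phenol steps come too late, and RNase-free plasticware cannot help when the reagent supplies the nuclease.

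So we should expect much less full-length tRNA from the pancreatin preparation, quite possibly almost none, while the vortexed preparation should give a modest but largely intact yield. Fragments may still bind the small-RNA column and inflate absorbance readings, so we should compare the roughly 70 to 90 nucleotide band on a denaturing gel. To remove starch enzymatically, we should use a purified amylase, first confirming that it leaves a tRNA standard intact under the same conditions.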